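How can a wheat marker near a chromosome's tip be mapped far down the arm? Mappers use lines that have lost the arm's end, and assume that any surviving marker lies inside the break. But a line can keep a tip fragment too small to see, which comparison with other lines exposes. Any stock adopted as a tool can bring more to a result than the property for which it was chosen.

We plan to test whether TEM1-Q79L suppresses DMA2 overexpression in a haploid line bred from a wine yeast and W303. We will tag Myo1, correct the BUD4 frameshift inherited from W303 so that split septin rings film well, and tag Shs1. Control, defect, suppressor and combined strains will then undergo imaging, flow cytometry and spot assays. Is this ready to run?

All four strains share one adjusted background, so, like repeated tests of one wheat line, they cannot reveal its contribution. BUD4 corresponds to the fragment, and the verdict on rescue to the map position. In W303 itself, this suppressor restores septin clearance and proliferation with either allele, but division by cytometry only with the frameshift. The mechanism is unknown, so in the new line we can only suspect that correction will understate rescue.

A marker has one true position, whereas rescue may really differ between alleles, so both answers need reporting. Before starting, build the same four strains with the frameshift retained. Test DNA content and growth in all eight, and also film the uncorrected defect and combined strains. Confirm the defect in each background, then score clearance, constriction, division and growth separately. A 1C peak that returns only in uncorrected suppressed cells would confirm the suspicion.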